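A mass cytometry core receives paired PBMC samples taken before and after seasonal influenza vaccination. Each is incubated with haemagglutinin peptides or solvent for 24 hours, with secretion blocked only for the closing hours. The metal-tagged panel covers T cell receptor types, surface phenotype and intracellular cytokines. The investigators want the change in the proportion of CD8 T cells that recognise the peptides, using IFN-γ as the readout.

Begin with how a positive event arises. Conventional T cells recognise peptide and release IFN-γ. Given a day, that cytokine drives MAIT, γδ and NK cells to make their own, and this second wave can supply most positive events. Metal tags, like fluorophores, report the cytokine regardless of its trigger.

Most MAIT cells carry CD8. Let f be their share of the CD8 gate, m their responding fraction, and c the conventional responding fraction. Ignoring γδ cells and background:

Apparent response = (1 − f) × c + f × m.

Suppose f is 0.04, m is 10% and c is 0.1%. The readout is then about 0.5%, five times the desired quantity.

In solvent there is no first wave, so m is near zero and subtraction leaves f × m intact. Bystanders also gain CD69, so that gate preserves the term. Pairing visits cannot cancel it, because m depends on the peptide response at each visit.

We must therefore keep m small by stimulating for about eight hours, or bring f to zero by gating:

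1. Select live, single CD3+ cells, eliminating NK cells.
2. Remove TCRγδ+ events.
3. Remove MAIT cells using MR1/5-OP-RU tetramer or Vα7.2 together with high CD161. Either antibody alone also catches conventional cells. Removing Vα24-Jα18+ invariant NKT cells is optional.
4. Split the remainder by CD4 and CD8.
5. Divide IFN-γ+ conventional CD8 cells by all conventional CD8 cells.
6. Subtract the matching solvent value, then compare visits.

The derivation assumes MAIT cells remain identifiable, so confirm that stimulation does not lower their frequency, and backgate the producers by lineage.

Support comes from spike peptides, and the magnitude for influenza needs checking. Pilot both durations, or add blocking anti-CD119 at 10 μg/ml before the peptides, alongside an isotype control. Blocking this IFN-γ receptor chain should reduce m while sparing c.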